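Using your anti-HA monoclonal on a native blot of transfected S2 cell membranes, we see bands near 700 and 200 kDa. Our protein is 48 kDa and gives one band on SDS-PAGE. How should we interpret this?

Your protein may be in two forms, a small species near 200 kDa and a larger complex or aggregate near 700 kDa. Both would collapse to one band in SDS. Bound detergent, lipid and Coomassie can roughly double a membrane protein's apparent mass, so 200 kDa could be a dimer and does not establish a tetramer.

First, run untransfected membranes alongside, since an antibody can cross-react with a native protein yet look clean on SDS blots. In some cells anti-HA alone gives a band near 700 kDa. That may not apply to S2 cells, and this lane will tell you. Disregard any band present in both. On the same gel, include sample treated with 1% SDS to locate the monomer.

If both bands are specific, check whether the upper one is an aggregate. Express less protein, clear the extract at 100,000 g for 30 minutes, and compare 1% digitonin with 0.5% and 1% DDM at 2 to 5 mg/ml protein. A sharp band that persists at low expression and converts to the smaller form in harsher detergent suggests a real complex. One that smears, pellets or appears only at high expression suggests aggregation.

To identify partners, use HA pulldown and mass spectrometry against an untransfected control, then check that candidates co-migrate with your band. A shift after RNAi of a candidate adds support, though losing one subunit does not always move a complex. To test self-association, co-express a FLAG-tagged copy and see whether it co-precipitates in either direction.

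For blue native gels, destain the PVDF in methanol before blocking, because Coomassie interferes with detection.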